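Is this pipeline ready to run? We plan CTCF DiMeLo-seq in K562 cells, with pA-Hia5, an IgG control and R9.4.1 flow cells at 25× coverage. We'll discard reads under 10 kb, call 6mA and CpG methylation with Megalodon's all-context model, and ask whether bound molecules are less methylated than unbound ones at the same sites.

Best answer: You are taking two measurements from one signal, and the mark that defines your groups sits beside the mark you want to compare. When neighbouring marks both alter a signal, software that recognises each alone may misread them together, probably because the mixture falls outside the patterns it knows.

Here your bound molecules carry the added 6mA, so they will get the least reliable CpG calls. The direction of the error isn't established, and it could either create a difference between bound and unbound molecules or conceal one.

Change the calling step before you run. On adenine-methylated R9.4.1 reads, Megalodon's all-context model loses much of its CpG accuracy, while the hidden Markov model callers Nanopolish and nanoHiMe stay accurate. Basecall with Guppy's standard high-accuracy model, align with minimap2, then run `nanopolish index` and `nanopolish call-methylation`. Count log-likelihood ratios of 1.5 or more as methylated and −1.5 or less as unmethylated, dropping the rest. Call 6mA separately with nanoHiMe in windows of about 50 bp, and join the two outputs by read identifier and position.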